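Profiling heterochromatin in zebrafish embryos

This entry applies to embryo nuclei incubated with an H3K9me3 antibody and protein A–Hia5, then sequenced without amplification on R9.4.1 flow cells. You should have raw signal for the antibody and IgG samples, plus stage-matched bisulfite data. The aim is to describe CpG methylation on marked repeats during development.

A methylated adenine changes the current measured at nearby CpGs. This badly degrades CpG calling by Megalodon's all-context model, while hidden Markov model callers are barely affected.

1. Basecall with standard high-accuracy Guppy and map with minimap2, because the callers need aligned reads.
2. Call CpGs with Nanopolish or nanoHiMe. This choice matters most, since marked repeats carry the most label.
3. Accept log-likelihood ratios ≥ 1.5 as methylated and ≤ −1.5 as unmethylated. Omit the remainder because they are ambiguous.
4. Detect 6mA separately with nanoHiMe in windows of around 50 bp, as smaller windows lose accuracy. Try a threshold of 32, then tune it against IgG to balance sensitivity and enrichment.
5. Link the outputs by read and position to retain single-molecule information.
6. Examine signed differences and correlations with bisulfite both within and beyond marked regions, because global agreement conceals local errors.

The evidence is limited to one Megalodon model and comes from nanoHiMe's developers. To vet another caller, compare its CpG accuracy on amplified DNA given no enzyme, M.SssI, Hia5 or both.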